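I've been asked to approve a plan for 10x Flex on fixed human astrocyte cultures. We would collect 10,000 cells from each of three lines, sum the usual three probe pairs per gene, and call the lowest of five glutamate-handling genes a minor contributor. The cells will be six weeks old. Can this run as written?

What bothers me is that equal numbers of probes are being taken to mean equal chances of detection. Sequence-dependent steps often turn an even design into an uneven yield. A balanced pool of synthetic DNA can come out of bacterial cloning with many members nearly gone. Nobody knows why, and picking more colonies barely helps, so one measures the pool after cloning.

I should likewise measure what each probe delivers. Otherwise our "minor" gene may just have two feeble probes, and we'd dismiss it wrongly.

Flex probes against the same transcript can differ over a hundredfold. The evidence is narrow, but something like 30% may yield under a fifth of their gene's best. I'll add a step: calculate probe means from the raw matrix, using real cells from all lines and keeping zeros. Then I'll try excluding probes below that fifth and averaging the others before normalising. Since this isn't known to improve accuracy, I'll keep the sums alongside, and withhold the "minor" label if they disagree.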